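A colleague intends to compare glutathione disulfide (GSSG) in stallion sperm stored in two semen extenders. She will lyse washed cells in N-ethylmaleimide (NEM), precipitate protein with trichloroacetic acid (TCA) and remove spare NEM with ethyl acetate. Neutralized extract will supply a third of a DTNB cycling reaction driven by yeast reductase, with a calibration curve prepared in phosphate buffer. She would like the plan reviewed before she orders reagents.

Most people would reach for ethyl acetate or dichloromethane, since both remove NEM. I would change that step before anything else. In neutralized GSSG standards assayed this way, dichloromethane roughly halves the rate, chloroform does somewhat worse, and ethyl acetate does worst. Octanol leaves the rate nearly intact. The size of the loss in acidic sperm extracts is unsettled, but she should expect weak slopes and low readings against her buffer curve.

She should keep the TCA, then shake 150 µL of supernatant with 750 µL of octanol for two minutes. After a 30-second spin, she should discard the top layer, repeating until she has done three extractions. The aqueous layer goes into 350 µL of 0.2 M phosphate, pH 7.4, with 5 µL of 2 M Tris base.

Her calibrators need every one of those steps too. Matching alone should correct the bias with ethyl acetate, but would leave the signal weak. I recommend ordering octanol, processing the calibrators alongside the samples and including a GSSG-spiked sperm lysate to check recovery.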